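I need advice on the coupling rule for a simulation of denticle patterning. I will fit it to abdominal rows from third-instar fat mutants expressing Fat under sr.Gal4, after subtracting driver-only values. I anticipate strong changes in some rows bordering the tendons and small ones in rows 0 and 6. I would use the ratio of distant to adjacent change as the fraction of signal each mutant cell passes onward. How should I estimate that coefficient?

First establish whether there is any onward transmission to fit. In this tissue, rows two cells away shift weakly even without the binding partner, probably for nonspecific reasons. Your ratio would convert that shift into relay and build it into every prediction.

Collect dachsous mutants with and without the same Fat transgene alongside your two groups, keeping the driver and background matched. Locate rows by cell outlines and score them blind as (anterior-pointing − posterior-pointing)/all denticles. Make sure the dachsous mutants have no clear adjacent repolarisation.

As a first estimate of your numerator, take the transgene's change from baseline in fat mutants and subtract its change from baseline in dachsous mutants. Calculate a confidence interval across larvae. The subtraction presumes that both mutants carry a similar, additive nonspecific shift. Row 0 must move with row 1, and row 6 with row 5, for the excess to count.

Build the mutant model with a one-cell range and no onward transmission, and add the coefficient only for a clear excess in that direction.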